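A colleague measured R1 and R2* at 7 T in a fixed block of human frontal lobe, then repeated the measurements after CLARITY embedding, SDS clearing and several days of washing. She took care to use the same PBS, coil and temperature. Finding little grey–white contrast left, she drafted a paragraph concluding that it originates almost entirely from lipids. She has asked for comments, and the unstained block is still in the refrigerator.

Cleared brain can occupy up to about three times its former volume, and PBS washing leaves it expanded. Her careful buffer matching therefore leaves water content uncontrolled, and the draft probably counts dilution as a lipid effect.

I recommend one further measurement before she stains. She should leave the block in 47.5% 2,2′-thiodiethanol (TDE) until its size and rates are steady, verify that grey and white volumes are close to baseline, and image it with a reference vial. Part of the missing contrast may come back.

The revised paragraph should give 1 − C(after)/C(baseline) in both media and for both rates, with C defined as the white matter rate minus the grey matter rate.

It should also explain that these are imperfect estimates of the lipid share. Evidence for recovery is limited, and shrinkage has not been disentangled from TDE's own effects on signal and relaxation. The vial and decay curves will help her judge those effects, while neighbouring sections can expose residual lipid and the iron loss that especially affects R2*.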